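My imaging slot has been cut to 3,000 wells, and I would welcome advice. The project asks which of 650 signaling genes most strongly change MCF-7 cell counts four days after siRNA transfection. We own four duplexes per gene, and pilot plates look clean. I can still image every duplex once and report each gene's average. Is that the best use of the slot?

These counts arise from silencing both your target and whatever else each duplex happens to hit. Averaging four wells softens that bias, but sharing one well can do about as well. Transfect all four together in equal amounts, 20 nM overall, in two independent rounds, and rank the averaged, normalized results. You will use 1,300 wells. Extra capacity belongs to new sequences for leading genes, since reruns retain the bias.

Results elsewhere are mixed, so verify on some genes, replicating both formats equally, that singles don't clearly agree better with an independent library.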